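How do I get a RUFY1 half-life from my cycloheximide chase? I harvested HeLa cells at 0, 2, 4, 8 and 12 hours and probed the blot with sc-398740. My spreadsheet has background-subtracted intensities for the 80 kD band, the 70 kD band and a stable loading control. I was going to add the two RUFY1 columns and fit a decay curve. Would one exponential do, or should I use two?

Remove the 70 kD column before choosing a model. Although short RUFY1 runs at that size, the band sc-398740 gives there in HeLa does not respond to RUFY1 knockdown, so treat it as non-specific.

Your sum would blend the turnover of two different proteins. Suppose the bands start equally bright and the lower one is stable. After one true half-life, the sum would still be at 75%, and it would never drop below 50%. You could easily mistake that plateau for a long-lived RUFY1 pool.

For each time point, calculate R = S₈₀ / S_loading, making sure neither the band box nor its background box catches the lower band. Start by fitting R(t) / R(0) = exp(−kt), and take half-life = ln(2) / k. Report this as the half-life of long-isoform RUFY1. It does not describe the total protein. If there is little decay, say only that the half-life exceeds your chase.

The band assignment rests on limited evidence, so include lysate treated with siRNA against all isoforms. Only the upper band should fade.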